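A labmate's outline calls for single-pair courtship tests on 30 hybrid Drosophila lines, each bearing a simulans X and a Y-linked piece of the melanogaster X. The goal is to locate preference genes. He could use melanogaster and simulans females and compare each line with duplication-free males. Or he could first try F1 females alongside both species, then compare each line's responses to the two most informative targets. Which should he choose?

Each courtship score arises from both a male's general eagerness and his acceptance of that female. These males can reject melanogaster females even when their preference has shifted, and carriers can court less overall than duplication-free males. The first option can therefore miss real shifts and flag ordinary lines.

Take the second. If the pilot shows almost no courtship of melanogaster females but some of F1 females, screen with F1 and simulans females. Pursue lines that court F1 more often than simulans females after correction for multiple tests.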